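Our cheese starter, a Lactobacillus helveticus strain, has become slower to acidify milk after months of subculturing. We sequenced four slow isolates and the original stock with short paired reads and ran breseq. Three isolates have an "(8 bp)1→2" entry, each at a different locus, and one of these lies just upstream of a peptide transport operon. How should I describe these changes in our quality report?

Many insertion sequences duplicate a few target bases when they land, and that duplication may be all that breseq reports. Your species is rich in these elements, and the same length at unrelated loci points towards them. Describe all three as probable element insertions, since a literal reading could understate their size a hundredfold.

Then amplify each site from unique flanking primers, beside the original stock, allowing extension for several kilobases. An element usually adds 0.5–2 kb, whereas a simple duplication hardly moves the band. Sequence both ends of enlarged products before naming an element.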